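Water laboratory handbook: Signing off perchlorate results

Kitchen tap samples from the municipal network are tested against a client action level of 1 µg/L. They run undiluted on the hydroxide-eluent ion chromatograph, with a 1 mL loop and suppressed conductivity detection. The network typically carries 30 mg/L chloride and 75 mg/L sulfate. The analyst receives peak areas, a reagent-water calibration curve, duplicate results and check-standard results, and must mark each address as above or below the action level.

Analysts normally trust the curve once check standards pass, but those standards lack the anions that can make tap-water perchlorate read 30–50% low.

1. Fortify comparable perchlorate-free water at 1 µg/L, since losses worsen at low levels.
2. Determine recovery, the fortified response over the equivalent clean response, at 1 mL. Reports elsewhere conflict, so verify it here.
3. Flag readings above recovery × 1 µg/L as likely exceedances, however well duplicates agree.
4. Confirm them by mass spectrometry, because this threshold is provisional.
5. Try smaller loops, which lose less, seeking 85–115% recovery with adequate sensitivity.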